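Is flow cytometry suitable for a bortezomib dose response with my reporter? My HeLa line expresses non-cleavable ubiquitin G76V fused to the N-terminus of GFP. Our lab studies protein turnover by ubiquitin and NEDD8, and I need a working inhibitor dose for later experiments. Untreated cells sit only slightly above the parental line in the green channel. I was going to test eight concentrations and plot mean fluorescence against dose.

Run the dose series by flow, with vehicle and parental controls and one fixed treatment time. Gate on live single cells, subtract the parental background, and fit mean fluorescence against log concentration. Choose the lowest dose near the plateau that leaves the cells healthy.

Fluorescence does hide accumulation when non-cleavable NEDD8 directly precedes GFP in mammalian cells, because that fusion barely glows without a spacer. Your reporter carries ubiquitin, however, and ubiquitin-GFP fluoresces normally. Its low baseline is what rapid degradation should produce, so use the construct as it is.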